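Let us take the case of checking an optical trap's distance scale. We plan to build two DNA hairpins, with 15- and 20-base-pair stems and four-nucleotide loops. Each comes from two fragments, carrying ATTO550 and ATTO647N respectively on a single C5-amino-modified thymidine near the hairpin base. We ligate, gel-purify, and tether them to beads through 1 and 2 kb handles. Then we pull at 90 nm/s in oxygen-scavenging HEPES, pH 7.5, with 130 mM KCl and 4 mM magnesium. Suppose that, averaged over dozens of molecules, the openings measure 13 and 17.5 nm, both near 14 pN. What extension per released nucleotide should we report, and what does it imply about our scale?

Let's count what opens. Both stem strands plus the loop give us 34 and 44 nucleotides. The folded hairpin already spans about 2 nm, the helix width, so we add that back: 15/34 and 19.5/44 both give 0.44 nm per nucleotide.

Could the dyes and linkers mislead us? They can stack on the stem or encourage fraying, but C5 substituents point into the major groove and leave pairing intact. Roughly one or two kT would shift the force by only about half a piconewton. Even losing a whole base pair would cost both hairpins about 0.9 nm, which cancels when we subtract: 4.5 nm over ten nucleotides gives 0.45. That agreement argues against appreciable fraying.

What about everything else? Ligation restores an ordinary backbone, purification removes fragments, and the handles keep the beads distant while adding no length change at constant force. Salt, magnesium and modest scavenger acidification mainly affect stability, and we measure the opening force anyway.

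We should report about 0.44 nm per nucleotide at 14 pN, stating the width correction. Single-stranded DNA at that force extends to roughly three quarters of its 0.59 nm contour length per nucleotide, so our scale looks right to within roughly five percent.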